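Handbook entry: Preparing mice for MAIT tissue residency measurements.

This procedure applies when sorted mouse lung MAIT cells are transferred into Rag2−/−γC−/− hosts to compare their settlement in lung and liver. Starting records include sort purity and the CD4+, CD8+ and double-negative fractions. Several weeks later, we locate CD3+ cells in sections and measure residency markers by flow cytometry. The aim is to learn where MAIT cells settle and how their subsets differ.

1. Deliver 10^5 sorted cells intravenously. Assume that some conventional T cells remain, since even a clean sort can seed substantial outgrowth that CD3 staining would misidentify.
2. Administer 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5. Do not skip this to protect coreceptor-positive MAIT cells. In lung, the treatment eliminates detectable conventional T cells with little lasting change in MAIT frequency or subset balance.
3. End dosing and wait until day 14 or later. Temporary depletion is possible, and longer courses need separate validation.
4. Keep all three subsets in the panel. Target expression at dosing does not reliably predict which cells will be missing after expansion.
5. Validate each organ against untreated recipients, recording tetramer-negative T cells, absolute MAIT counts and subset proportions. The supporting evidence is sparse and confined to lung, so preservation in liver cannot be assumed.
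6. Investigate absent CD4 or CD8 signal before scoring it as depletion, because lingering antibody can block staining.
7. Process antibody-only hosts in parallel to establish background in each tissue.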